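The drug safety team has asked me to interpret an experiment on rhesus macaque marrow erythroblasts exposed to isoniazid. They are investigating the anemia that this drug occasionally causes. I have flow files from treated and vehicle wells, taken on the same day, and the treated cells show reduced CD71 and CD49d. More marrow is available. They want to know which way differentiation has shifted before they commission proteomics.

Ordinarily I would gate on the two markers and call the dimmer culture more mature, but that assumes the drug changes them only through stage. Isoniazid interferes with vitamin B6, which ALAS2 needs, so these cells may be short of heme and loaded with iron. Such cells can lose CD71 and CD49d together while remaining immature. The second marker gives me no independent assurance.

My answer will have to come from blinded stage counts on May-Grünwald-Giemsa cytospins, weighted toward cell diameter and nuclear condensation. I will check iron with Prussian blue and a labile iron probe. I also want treated wells supplemented with 1 mM 5-aminolevulinic acid to get past ALAS2. If they regain heme and mature forms and lose ring sideroblasts, I can argue for a heme-dependent maturation defect, noting that flow pointed the other way.

Should treated cells lag, the proteomics needs vehicle cells from an earlier day, no more mature by microscopy, in place of marker-sorted fractions.

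I am extrapolating from sparse evidence in a mutant human line. The macaque slides will tell me whether it applies.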